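A molecular biologist would naturally assume that one PCR primer pair gives a fair comparison of two DNA replication origins. But it reads one point on a peak of newly made DNA. If a deletion brings that point nearer the summit, the shortened origin looks stronger simply through position.

Someone studying ancient dental plaque might likewise assume that DNA matching one gum bacterium all belongs to it. Yet a sister species, lacking certain virulence genes and better represented in old samples, matches too. Pooling them makes those genes seem recently acquired.

In both cases, a change in what gets sampled passes for a change in the thing studied.

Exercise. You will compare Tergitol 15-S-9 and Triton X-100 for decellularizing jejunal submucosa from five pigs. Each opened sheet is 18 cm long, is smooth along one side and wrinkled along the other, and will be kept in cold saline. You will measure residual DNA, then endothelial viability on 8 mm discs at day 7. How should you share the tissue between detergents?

Solution. Each detergent will be judged on part of an uneven object, and when groups receive unlike parts, their starting differences get counted as treatment effects. A disc's position corresponds to the PCR site, and the two textures to the two species under one name.

Halving lengthwise could give each detergent its own texture. Analogy cannot tell us which would benefit, but smooth tissue is known to support roughly 40 percentage points more viability. That exceeds Tergitol's advantage, so Triton would appear better if it received the smooth strip.

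Opposite sides cannot be assumed equivalent, even with matching DNA, collagen and histology. Photograph the regions, cut along their boundary, and randomly divide each region from each pig between both detergents. At day 7, calculate Tergitol minus Triton within each region and animal. Report mean differences with confidence intervals, using the five pigs as replicates, and pool regions only if their differences agree.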